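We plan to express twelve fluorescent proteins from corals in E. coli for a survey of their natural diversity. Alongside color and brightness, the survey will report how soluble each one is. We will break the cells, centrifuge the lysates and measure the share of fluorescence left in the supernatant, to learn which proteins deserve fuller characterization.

Solubility will be assessed separately from brightness, since bright proteins can be mostly insoluble. Replicate cultures will be extracted with B-PER detergent without sonication, because bench experience is that sonication can make poorly soluble proteins appear soluble. The outcome will be S/(S + P), using background-subtracted fluorescence of the supernatant (S) and equal-volume resuspended pellet (P). As results differ between labs, we will first split cultures of three candidates and an mEGFP control, lyse with B-PER or sonication, spin identically and compare fractions. Rankings will remain provisional until size-exclusion chromatography confirms the finalists.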